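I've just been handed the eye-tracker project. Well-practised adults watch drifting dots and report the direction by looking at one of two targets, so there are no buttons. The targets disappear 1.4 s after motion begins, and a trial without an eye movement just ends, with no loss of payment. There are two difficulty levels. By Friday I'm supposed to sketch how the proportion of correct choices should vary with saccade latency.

Choices made at the end of a familiar window tend to rest on almost no net evidence, because people ask for less as time drains away, penalty or not. That concerns the decision, so it should apply to saccades too. Clipping a fixed-bound curve would leave my tail too high. I'll draw an early peak, then a gradual descent to around 50% at 1.4 s, with the easy condition dropping further and hardly any trials unanswered. Reports conflict, though, so I'll check our own omission counts and fitted accuracy at 1.4 s.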